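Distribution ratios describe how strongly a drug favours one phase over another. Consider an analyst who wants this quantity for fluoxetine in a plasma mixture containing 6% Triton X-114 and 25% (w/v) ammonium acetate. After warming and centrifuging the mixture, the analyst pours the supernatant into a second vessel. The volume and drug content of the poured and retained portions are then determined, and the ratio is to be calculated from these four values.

The calculation is valid only if each portion represents a single phase. Between 20% and 30% ammonium acetate, the tube may instead hold aqueous liquid, surfactant and more aqueous liquid, from top to bottom. The greater density of salt solution probably contributes. The retained portion then combines two phases, and its drug concentration understates that of the surfactant. For a strongly extracted drug, a bottom layer equal in volume to the surfactant would roughly halve the ratio.

The four values cannot reveal this error, so the separation must be repeated and inspected. Inspection matters because layer order is known for few conditions. When three layers are present, decant the highest and collect the lowest slowly through a microsyringe passed beneath the viscous band. Measure all three volumes, then dilute the surfactant with ethanol and assay each fraction.

With n denoting the amount of drug, V the undiluted volume and s the surfactant phase, the distribution ratio is:

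D = (ns/Vs) / [(nupper + nlower)/(Vupper + Vlower)]

The bottom layer thus counts on the aqueous side of the ratio.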